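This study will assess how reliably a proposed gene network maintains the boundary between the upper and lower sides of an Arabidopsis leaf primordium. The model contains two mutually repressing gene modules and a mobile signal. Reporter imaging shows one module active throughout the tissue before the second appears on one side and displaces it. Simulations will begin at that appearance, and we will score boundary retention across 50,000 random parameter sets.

The earlier module will start at its own steady state, recalculated for each parameter set. Starting it empty could let its rival invade before repression builds, rejecting sets able to keep the boundary. We will isolate its RNA and protein equations, omit the later module, and solve for zero derivatives by root finding from multiple guesses. The solution will fill all cells outside the newly seeded domain. Because the effect's size is unknown for this network, we will report retention from both this start and an empty background.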